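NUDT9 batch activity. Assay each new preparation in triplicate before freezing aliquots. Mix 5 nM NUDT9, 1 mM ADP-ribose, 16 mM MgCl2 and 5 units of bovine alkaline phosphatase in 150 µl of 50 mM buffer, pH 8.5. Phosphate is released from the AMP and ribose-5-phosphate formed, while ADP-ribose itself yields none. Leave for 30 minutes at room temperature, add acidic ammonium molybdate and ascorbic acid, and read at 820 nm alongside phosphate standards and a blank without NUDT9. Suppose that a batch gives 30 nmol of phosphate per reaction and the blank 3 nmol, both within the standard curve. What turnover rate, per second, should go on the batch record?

The calculation starts from the net phosphate, which is 30 minus 3, or 27 nmol. Each ADP-ribose hydrolysed gives one AMP and one ribose-5-phosphate, and each of those releases one phosphate, so 27 nmol corresponds to 13.5 nmol of substrate cleaved. The reaction contains 5 nM enzyme in 150 µl, which is 0.75 pmol.

This conversion holds only if the phosphatase keeps up. NUDT9 produces phosphomonoesters at about 0.9 nmol per minute, whereas 5 units of phosphatase nominally handle 5,000 nmol per minute. Room temperature, pH 8.5, low substrate concentrations and inhibition by the accumulating phosphate, which approaches 0.2 mM, will all reduce that capacity. Even a hundredfold reduction, however, leaves a margin of more than fiftyfold. Only a small pool of intermediates should remain when the acid is added, so incomplete coupling is unlikely to lower the result appreciably.

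Substrate depletion could also make the endpoint underestimate the initial rate. The reaction starts with 150 nmol of ADP-ribose and consumes 9%, leaving about 0.9 mM. That is still well above the enzyme's Km, roughly 0.1 to 0.2 mM, so the rate should change very little. The phosphatase also removes the products as they form.

Finally, contaminating phosphate or breakdown of ADP-ribose during acidic colour development could add signal. The blank contains the same substrate and phosphatase and undergoes the same treatment, so subtraction accounts for this. Its slightly greater remaining substrate could alter the correction by only about 0.3 nmol.

Dividing 13.5 nmol by 0.75 pmol gives 18,000 turnovers per enzyme in 1,800 seconds. The batch record should therefore read 10 per second, expressed as ADP-ribose molecules hydrolysed per NUDT9 molecule at 1 mM substrate, pH 8.5 and room temperature.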